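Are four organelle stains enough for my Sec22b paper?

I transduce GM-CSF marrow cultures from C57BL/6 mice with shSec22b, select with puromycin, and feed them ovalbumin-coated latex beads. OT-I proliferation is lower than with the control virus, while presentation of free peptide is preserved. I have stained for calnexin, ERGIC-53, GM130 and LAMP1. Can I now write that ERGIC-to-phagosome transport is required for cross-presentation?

Not yet, because none of those reports on storage endosomes. This compartment contains insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and it can be almost gone in knockdown cells whose ER and lysosomes appear healthy. IRAP trims peptides and its endosomes delay phagosome maturation, so losing it could produce your phenotype with ERGIC transport still working.

Label both proteins together with Sec22b. Take stacks of ten or more planes, avoiding saturation and using the same settings for both viruses. Then make scatterplots of mean marker intensity versus Sec22b, with one dot per cell. Strong positive correlations are the warning sign. Syntaxin 6 also lives in the trans-Golgi network, so compare its intensity outside and inside the Golgi to separate relocation from general loss.

If both markers are normal, this explanation is unlikely. Otherwise, assay phagosome maturation and phagosomal calnexin separately, ideally beside IRAP-knockout cells.

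The depletion has been seen with a single hairpin and isn't proven to cause the presentation defect. Check whether shRNA-resistant Sec22b brings back both the endosomes and the OT-I response.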